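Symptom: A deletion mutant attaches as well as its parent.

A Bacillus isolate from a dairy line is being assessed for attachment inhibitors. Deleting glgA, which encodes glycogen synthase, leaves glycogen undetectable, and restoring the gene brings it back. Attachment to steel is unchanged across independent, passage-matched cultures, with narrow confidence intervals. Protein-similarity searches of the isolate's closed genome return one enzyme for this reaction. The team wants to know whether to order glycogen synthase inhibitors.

Action: Drop glycogen synthase as an attachment target under these conditions.

A result like this can mislead when a second enzyme makes the same product. The deleted copy may supply most of the pool while a minor one governs the behavior. Acinetobacter baumannii has two type 1 polyphosphate kinases, and losing PPK1B depletes polyphosphate without reducing biofilm, whereas losing PPK1A reduces biofilm with little change in polyphosphate. Such a genome calls for a mutant of every copy. Findings differ between laboratories, so that pattern needs checking in each strain.

Here the necessary check is already done. The genome is closed, it was searched by protein similarity, and it encodes a single enzyme for the reaction. Deleting glgA therefore removes the whole activity that a selective inhibitor would block, and there are no further mutants to build.

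Read the comparison in the ordinary way. Report the difference in attachment with its confidence interval, limit the conclusion to this isolate on steel, and move on to the next candidate.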